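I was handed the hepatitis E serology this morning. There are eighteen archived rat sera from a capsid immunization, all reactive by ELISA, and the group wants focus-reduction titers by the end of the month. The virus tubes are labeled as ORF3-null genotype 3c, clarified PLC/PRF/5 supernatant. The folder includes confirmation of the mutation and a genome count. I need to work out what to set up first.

A rushed run could have me reporting that these antibodies bind but do not neutralize, when they never reached the capsid. I am tempted to read "ORF3-null" as "naked," but the producer line matters. Release collapses in A549/D3 cells, whereas PLC/PRF/5 cells keep sending out plenty of enveloped mutant.

So my first job is stripping. I will add 100 µL of 10% (w/v) sodium deoxycholate to 900 µL of stock and hold it at 37°C for 2 hours, with a water-treated tube beside it. Then I will collect what stays above a 50 kDa polyethersulfone filter after 10 minutes at about 3,300 × g. Processed blank medium on cells will tell me whether I need buffer exchanges.

That genome count cannot set my dose, so I will titrate foci afterward. I also want known positive and negative sera on both preparations, looking for a positive curve that emerges with stripping. Then I can try 100 focus-forming units against fourfold dilutions for an hour at 37°C and record the 50% endpoints as anti-capsid titers.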